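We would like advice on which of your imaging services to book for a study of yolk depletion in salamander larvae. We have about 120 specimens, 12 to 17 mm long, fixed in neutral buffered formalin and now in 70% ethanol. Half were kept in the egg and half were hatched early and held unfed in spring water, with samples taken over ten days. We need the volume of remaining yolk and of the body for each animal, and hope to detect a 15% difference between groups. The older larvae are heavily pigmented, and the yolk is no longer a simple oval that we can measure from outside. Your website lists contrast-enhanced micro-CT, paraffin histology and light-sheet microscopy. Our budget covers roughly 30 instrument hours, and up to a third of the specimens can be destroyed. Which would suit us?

Book contrast-enhanced micro-CT. It is unaffected by pigment and gives both volumes in three dimensions, however irregular the yolk. Light-sheet would require bleaching and clearing, and dense yolk images poorly. Histology is too laborious and distorting for 120 animals, but makes a good check.

- Spend about three hours on a pilot with six larvae spanning both groups and all ages. Try 1% iodine in ethanol for 24 to 48 hours and voxels of about 10 µm.
- Section those larvae afterward to confirm the yolk boundary. Late yolk lies within the gut wall, so this is the main uncertainty.
- Scan the rest in batches of four to six, immobilized in sealed tubes. At about an hour per batch, groups of five would take 23 hours, leaving four for repeats.
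- Mix treatments within batches and keep staining times identical, because iodine shrinks tissue. Report volumes as those of fixed specimens.
- Segment blind, excluding the gut lumen, and allow more time for this than for scanning.
- Compare gut contents between groups in the sections and scans. Unfed hatchlings may swallow debris once their mouths work, so if you find any, report feeding as a possible contributor to size differences from that age on.

With 60 per group, a 15% difference should be detectable if variation among same-age animals is below about 25%, though shared clutches or containers can reduce that power.

If the pilot cannot resolve late yolk, use CT for body volume and point counting on evenly spaced sections for yolk in up to 40 animals. Please send us your numbers per age and group when booking.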